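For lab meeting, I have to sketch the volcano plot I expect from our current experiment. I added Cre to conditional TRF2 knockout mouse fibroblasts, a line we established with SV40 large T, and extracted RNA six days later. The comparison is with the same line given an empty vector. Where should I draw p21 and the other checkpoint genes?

Most people would first put p21 near zero, reasoning that large T disables p53. Draw it well into the upregulated side instead, and shift other p53 targets the same way. The protein is inhibited but still present, and days of signaling from exposed telomeres can induce its targets and stop division anyway.

Leave the axis unnumbered, because the limited evidence supports only a direction. Once you have results, test the ranked genes for Hallmark p53 enrichment and see whether Mdm2 and Gdf15 accompany p21 (Cdkn1a) before anyone calls the pathway inactive.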